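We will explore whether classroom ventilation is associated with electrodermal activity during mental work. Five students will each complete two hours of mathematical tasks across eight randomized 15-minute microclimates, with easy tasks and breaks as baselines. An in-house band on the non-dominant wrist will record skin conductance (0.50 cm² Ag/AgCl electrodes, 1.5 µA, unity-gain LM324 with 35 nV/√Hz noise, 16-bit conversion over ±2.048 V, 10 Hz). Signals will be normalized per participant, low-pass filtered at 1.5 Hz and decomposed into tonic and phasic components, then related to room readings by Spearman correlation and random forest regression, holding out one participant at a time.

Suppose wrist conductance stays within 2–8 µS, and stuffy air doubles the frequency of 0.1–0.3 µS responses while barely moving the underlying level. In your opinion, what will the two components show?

I first want to know whether the band can resolve these responses. At 1.5 µA, conductances of 2–8 µS give 0.75 to 0.19 V, comfortably inside the converter's range and workable for a normally powered LM324. One count is 62.5 µV. The hardest case, a 0.1 µS response on an 8 µS background, changes the voltage by about 2.3 mV, or 37 counts. Amplifier noise over 1.5 Hz is nominally about 0.04 µV, and even a hundredfold allowance for low-frequency noise leaves it below one count. Current density is only 3 µA/cm², so I expect little polarization of Ag/AgCl electrodes.

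What about drift? The amplifier's bias current, roughly tens of nanoamps, gives a fairly steady scale error of a few percent, largely removed by normalization. Thermal offset drift amounts to tens of microvolts over several degrees. Electrode settling and skin hydration could move the baseline more, but over minutes, whereas responses rise in a second or two. Randomized conditions also make settling unlikely to track stuffiness. Sampling at 10 Hz and filtering at 1.5 Hz preserve responses on that timescale.

Could the extra responses pile up and be assigned to the tonic component? As a rough example, going from three to six a minute, at 0.2 µS and an effective duration of four seconds, adds about 0.04 µS to the mean. That is only 0.5–2% of the underlying level even if it all leaks across, and responses averaging ten seconds apart remain mostly separable.

I therefore expect the phasic component to show about twice as many 0.1–0.3 µS peaks in stuffy air, with similar individual amplitudes and roughly twice the summed area, while the tonic component changes little with ventilation. Response frequency and phasic area should carry the association with the room readings, and the electronics should be adequate to show that difference.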